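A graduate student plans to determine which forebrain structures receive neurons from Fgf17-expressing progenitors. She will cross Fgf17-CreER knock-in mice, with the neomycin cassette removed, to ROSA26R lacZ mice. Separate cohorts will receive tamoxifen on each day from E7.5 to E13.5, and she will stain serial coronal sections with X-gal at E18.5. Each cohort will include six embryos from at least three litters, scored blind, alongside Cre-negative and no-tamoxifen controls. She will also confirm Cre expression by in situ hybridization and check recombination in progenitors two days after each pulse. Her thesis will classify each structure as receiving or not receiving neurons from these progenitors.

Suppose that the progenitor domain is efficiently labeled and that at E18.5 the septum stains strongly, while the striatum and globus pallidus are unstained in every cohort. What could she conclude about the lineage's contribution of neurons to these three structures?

A blue cell at E18.5 records several events. Its ancestor expressed CreER, tamoxifen triggered recombination, and the cell itself survived and still makes enough beta-galactosidase to stain. A blank region can reflect failure at any of these steps, so it is harder to interpret than a stained one.

The septum is the simpler case. Clean Cre-negative controls would exclude endogenous enzyme activity, and clean no-tamoxifen controls would exclude leaky recombination. With the in situ hybridization confirming where Cre is expressed, strong staining is good evidence of descent from the Fgf17 domain. X-gal does not identify cell type, however, and the septum also contains progenitors and glia.

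For the striatum and globus pallidus, several explanations fall away. Efficient progenitor labeling argues against a weak driver or inadequate tamoxifen. Daily pulses make a missed window between E7.5 and E13.5 unlikely, while serial sections from several litters guard against poor sampling.

Notice, though, that her evidence that the reporter works comes from progenitors and septum. Recombination is permanent, but expression still depends on the cell that inherits it. ROSA26 is commonly called ubiquitous, yet lacZ activity from it can vary with cell type and maturation, although results differ between labs on whether it misses forebrain neurons. A neuron could migrate into the striatum, carry the recombined allele, and make too little enzyme to turn blue. Every cohort would share this blind spot, and none of her controls would reveal it. This is a possibility rather than the likeliest outcome, but a verdict of "not receiving" depends on excluding it.

She can do so by staining E18.5 embryos whose ROSA26R allele was recombined in the germline, using the same protocol. Every cell then carries the active allele. If striatal and pallidal neurons stain throughout, her negatives become persuasive for the period tested. If they stain poorly, this reporter cannot settle the question.

As things stand, she can confidently conclude that the lineage contributes cells to the septum, very probably including neurons, which a neuronal co-stain would confirm. She should report the striatum and globus pallidus as having no detectable labeling, and leave them unclassified until the reporter is shown to work in their neurons.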